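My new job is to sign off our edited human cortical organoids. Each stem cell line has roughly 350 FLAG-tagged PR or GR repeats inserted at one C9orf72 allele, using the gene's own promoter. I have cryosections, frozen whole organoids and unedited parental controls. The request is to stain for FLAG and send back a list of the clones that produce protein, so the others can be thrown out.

A list based on staining could label good PR clones as nonproducers. In mice, long polyPR from an endogenous promoter can go unseen while polyGR with the same tag stains clearly. Adding anti-PR would not settle it, since that stain also needs enough accessible epitope in fixed material. The evidence is narrow and may not carry over to organoids, so I will compare lysate with sections myself.

I will measure transcripts by quantitative RT-PCR from an upstream exon junction into FLAG, calculating 2^(−ΔΔCt) against a housekeeping gene and one GR clone. The deciding test is protein. I will homogenize frozen organoids in RIPA with 2% SDS, sonicate, and spin at 13,000g for 20 minutes at room temperature. Each supernatant gets sensitive sandwich immunoassays for both repeats, with parental organoids setting background and the other repeat checking specificity.

Then I will pilot both stains. Any clone with positive lysate stays, marked "location unknown" if its sections are blank. Before rejecting a lysate-negative clone, I will check assay sensitivity and repeat integrity.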